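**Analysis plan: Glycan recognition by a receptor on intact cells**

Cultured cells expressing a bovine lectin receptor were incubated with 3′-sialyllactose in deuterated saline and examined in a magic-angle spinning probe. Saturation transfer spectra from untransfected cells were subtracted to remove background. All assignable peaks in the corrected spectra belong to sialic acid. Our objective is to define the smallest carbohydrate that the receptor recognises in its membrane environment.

We will test the methyl α-glycoside of sialic acid and the linkage isomer 6′-sialyllactose beside the parent before assigning any motif. Cell density, ligand concentration, temperature and saturation time will be matched, with untransfected controls for each compound.

The existing spectra cannot define the motif, because background subtraction does not reveal contacts made through exchangeable hydroxyls or hidden by overlap. An indispensable galactose could account for almost a third of the contact surface without a signal at its linkage proton. The evidence for such hidden requirements is limited, so we will assume neither outcome.

For resolved protons we will calculate (Ioff − Ion)/Ioff from the reference and saturated intensities, listing the others as undetermined. Provided that the parent binds, these rules will apply:

- If both new compounds bind, sialic acid is sufficient.
- If neither binds, galactose and its linkage probably matter.
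- If only the isomer fails, we will suspect a clash.
- If only the glycoside fails, we will suspect extra contacts compatible with either linkage.

Negatives will be reported with their concentrations and checked by competition, since slowly dissociating ligands can also be silent.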